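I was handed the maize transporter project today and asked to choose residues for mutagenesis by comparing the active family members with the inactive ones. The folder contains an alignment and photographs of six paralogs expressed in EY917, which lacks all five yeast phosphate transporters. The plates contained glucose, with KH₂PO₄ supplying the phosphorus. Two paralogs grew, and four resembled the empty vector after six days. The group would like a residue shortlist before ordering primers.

My shortlist depends on those four really being inactive. On these plates, each protein had to supply all the cell's phosphorus, so a weak transporter could look dead. I might end up explaining a loss of function that never happened. I need to retest with 1 mM glycerol-3-phosphate (G3P), which supports basal growth so that a small contribution can show.

First, I'll make phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. I'll check that our promoter works on glucose and exclude galactose, which would turn on any inducible PHO84 rescue plasmid.

Next, I'll pour 0, 0.1, 1 and 10 mM KH₂PO₄, balancing potassium with KCl. Every level gets a plate with G3P and one without. I'll add filter-sterilized G3P after cooling to limit hydrolysis.

I'll pregrow the strains in selective medium with 1 mM G3P to an OD₆₀₀ of 1, wash them, and starve them of phosphorus for four hours. After adjusting to 0.5, I'll spot 5 µL of tenfold dilutions. Every plate needs the empty-vector mutant, a known transporter and empty-vector wild type. At 28°C, I'll read G3P plates around day three and the rest up to day six.

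The empty vector will grow on G3P too, so only an advantage on the same plate counts. If that advantage needs both G3P and phosphate, I'll relabel the paralog as probably weak. An equal advantage at zero phosphate won't qualify.

Then I'll confirm with at least three biological replicates in 1 mM G3P plus 1 mM phosphate, following growth for about 28 hours and measuring phosphorus per dry mass in washed cells harvested at an OD₆₀₀ of 1. Both should beat the vector. Proof would take radiolabeled uptake.

This approach rests on few proteins and an unoptimized dose, so remaining negatives get the label "no activity detected." Only then will I compare residues.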